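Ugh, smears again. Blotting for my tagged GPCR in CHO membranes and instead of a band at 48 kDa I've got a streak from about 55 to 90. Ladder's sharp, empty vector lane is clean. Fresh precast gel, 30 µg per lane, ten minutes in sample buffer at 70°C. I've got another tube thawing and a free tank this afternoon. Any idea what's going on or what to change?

My best bet is heterogeneous N-glycosylation, which is normal for a GPCR in CHO cells. Heat-induced aggregation comes second, since some receptors clump even at 70°C.

Split the new tube three ways: your usual preparation, sample buffer for 30 minutes at room temperature, and that same gentle treatment after PNGase F. For the digest, denature 30 µg in 0.5% SDS with 40 mM DTT at 37°C for 15 minutes, add NP-40 to 1% to protect the enzyme, then digest for one to two hours at 37°C with protease inhibitors. Skip the kit's boiling step.

Collapse toward 48 kDa or slightly below with PNGase F means glycans, and your receptor is probably fine. Sharpening without heat means aggregation, so stop heating. If neither helps, try 10 µg with 4 M urea, unheated, then investigate O-glycans or ubiquitination.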